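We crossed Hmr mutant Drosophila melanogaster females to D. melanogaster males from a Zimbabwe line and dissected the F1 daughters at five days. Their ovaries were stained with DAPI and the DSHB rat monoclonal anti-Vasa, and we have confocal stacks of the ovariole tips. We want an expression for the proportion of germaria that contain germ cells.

A germarium scores positive when it holds germ cells and the antibody detects their Vasa. With negligible background, the positive fraction therefore equals true occupancy multiplied by detection probability.

That probability can collapse in melanogaster–simulans hybrids, whose early germ cells may show only simulans Vasa, which this monoclonal cannot recognize. Here both parents are melanogaster, so either allele supplies recognizable protein, and detection probability is close to one in well-stained tissue.

It follows that occupancy equals Vasa-positive germaria divided by all germaria scored. Count them from your existing stacks.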